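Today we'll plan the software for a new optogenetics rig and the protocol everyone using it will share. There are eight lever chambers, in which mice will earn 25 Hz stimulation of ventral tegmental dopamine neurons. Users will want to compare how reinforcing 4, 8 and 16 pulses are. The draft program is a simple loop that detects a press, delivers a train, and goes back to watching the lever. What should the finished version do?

It needs one more state: an adjustable lockout, starting at train offset, in which presses are logged but earn nothing. With the draft loop, mice press similarly for all three lengths. With a one-second lockout, they keep working hard for sixteen pulses, ease off for eight, and all but stop for four.

Why should one second matter? The probable explanation is that pressing is near its physical limit without a pause, and weaker trains cannot sustain it across one. It is also possible that long trains directly trigger extra presses. We would write the same code either way.

Since results vary among labs, put a commissioning test in the protocol. After stable pressing with no lockout, each mouse gets the shortest and longest trains at zero and one second, counterbalanced. Compare press rates outside stimulation. A larger gap at one second means the simple loop hides differences.

Include a random-ratio option averaging five to ten presses for users to pilot, as it separates frequencies in rats but isn't established for lengths. Set the comparison default to one second, and revise it from commissioning.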